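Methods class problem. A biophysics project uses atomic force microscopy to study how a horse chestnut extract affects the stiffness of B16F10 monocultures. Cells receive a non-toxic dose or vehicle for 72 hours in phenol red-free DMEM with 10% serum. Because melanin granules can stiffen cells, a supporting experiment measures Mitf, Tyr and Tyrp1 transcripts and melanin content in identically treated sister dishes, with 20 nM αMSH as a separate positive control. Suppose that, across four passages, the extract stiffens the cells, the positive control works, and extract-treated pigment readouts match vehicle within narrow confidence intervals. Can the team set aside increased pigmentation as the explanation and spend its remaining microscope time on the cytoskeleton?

What I need to know is whether the stiffened cells could contain extra melanin while the pigment readouts stay flat. Transcripts alone would leave that open, because tyrosinase activity also depends on protein turnover and melanosomal pH. But melanin content is measured too, and it registers accumulated pigment however it arose.

Could the assay simply be unable to see an increase? B16F10 pigmentation varies with passage, and cells in tyrosine-rich DMEM can darken on their own. However, αMSH produces a response, so the cells have room to darken and the assay can detect it. Narrow intervals across four passages also make it unlikely that a substantial rise is hiding in noise.

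Melanin is usually read by absorbance, so I should consider other coloured material. Phenol red is absent, and any extract carried into the lysate would tend to add absorbance, imitating pigmentation. To hide a real increase, some opposing effect would have to cancel it closely in every passage. A non-toxic dose gives me little reason to suspect that selective loss of dark cells is doing so. The cells might make extra melanin and secrete it, leaving their content unchanged, but exported pigment would not supply the intracellular granules that this explanation requires.

The measurements come from sister dishes, so they do not describe the very cells that were indented. Still, treatment and duration are identical, and the stiffening is itself a population comparison. The same amount of pigment could conceivably move beneath the probe, but that would be redistribution, which is a different hypothesis and one that leads towards cytoskeletal transport anyway.

I see little risk that increased pigmentation explains the stiffening. The team can set it aside and spend the remaining microscope time on the cytoskeleton as planned.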